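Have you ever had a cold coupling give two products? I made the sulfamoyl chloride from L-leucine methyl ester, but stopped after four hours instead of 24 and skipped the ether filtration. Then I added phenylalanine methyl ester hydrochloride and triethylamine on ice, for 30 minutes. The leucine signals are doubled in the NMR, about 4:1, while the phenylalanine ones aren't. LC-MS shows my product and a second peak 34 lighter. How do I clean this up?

The second product is almost certainly the symmetrical sulfamide carrying two leucines. Leucine is 34 lighter than phenylalanine, so this explains both the mass and why only the leucine signals double. The short first step probably left leucine ester hydrochloride, which the filtration would have removed. Triethylamine then freed it to compete in the coupling. Epimerisation wouldn't change the mass.

Look for MH+ at 353 beside your product at 387. Because the impurity has two equivalent leucines, 4:1 by integration means only about 11 mol%.

Washes won't separate two such similar compounds, so try silica with a shallow gradient, roughly 10 to 35% ethyl acetate in hexanes, at about 100 g per gram of crude. Check fractions by LC-MS, as the impurity is practically invisible on TLC under UV. If the crude is solid, try recrystallising from ethyl acetate and hexanes first. If they co-elute, use C18 with water and acetonitrile, since your LC-MS already resolves them. Purify before any ester hydrolysis.

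Next time, give the first step its full 24 hours, strip off the excess sulfuryl chloride, take the residue up in dry ether and filter. Weighing the solid gives you a rough measure of what failed to react. Use the chloride promptly and keep it dry, because hydrolysis can also regenerate the leucine ester.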